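A neuroscientist sorting adult mouse midbrain with the reporter Pitx3-eGFP would naturally assume that the green cells are dopamine neurons. Some have little or no dopamine machinery, and their RNA gets attributed to those that do. Any selection by one marker takes in everything that shares it.

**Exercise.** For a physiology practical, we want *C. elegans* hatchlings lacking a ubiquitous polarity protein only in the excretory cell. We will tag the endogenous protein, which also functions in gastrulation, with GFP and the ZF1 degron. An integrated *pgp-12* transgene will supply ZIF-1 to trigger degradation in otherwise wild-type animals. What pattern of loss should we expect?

**Solution.** The promoter chooses cells for depletion as Pitx3 chooses them for sorting. Although described as excretory-specific, *pgp-12* and *glt-3* drive reporters in other embryonic tissues. Loss may therefore extend to those tissues, with their defects blamed on the excretory cell. For the same reason, *pgp-12* rescue at hatching cannot prove autonomy.

Separately, expect early somatic loss caused by the embryo's own ZIF-1. Since gastrulation needs this protein, work in *zif-1(gk117)*.

Drive ZIF-1 from the 785 bp *T28H11.8* promoter, checking its reporter in whole embryos and allowing for its late onset, around the threefold stage. Confirm that GFP disappears from the excretory cell but persists next door, and that both driver-only and tag-only controls hatch with normal canals.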